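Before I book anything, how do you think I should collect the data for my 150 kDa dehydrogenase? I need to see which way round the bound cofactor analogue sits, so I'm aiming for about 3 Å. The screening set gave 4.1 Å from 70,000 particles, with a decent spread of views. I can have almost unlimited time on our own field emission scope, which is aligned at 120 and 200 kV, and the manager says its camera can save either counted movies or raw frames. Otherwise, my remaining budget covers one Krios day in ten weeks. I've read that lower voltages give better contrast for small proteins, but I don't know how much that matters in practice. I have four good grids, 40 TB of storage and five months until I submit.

I'd collect on your own scope at 200 kV, saving counted movies, and book the Krios day as a fallback if you can cancel it. Reaching 4.1 Å from a screening set makes 3 Å plausible, though not assured.

Dropping to 120 kV gives modestly more signal per unit of damage in very thin ice, but most direct detectors locate those electrons less accurately, which can cancel the gain. Raw frames only help if you plan to redo the electron counting, and would quickly fill your 40 TB.

I'd start with these settings:

- Use 0.7 to 0.9 Å physical pixels and 0.6 to 1.6 µm underfocus.
- Spread 40 to 50 e/Å² over 40 to 50 fractions, near the low end of the camera's recommended dose rate.
- Choose the thinnest ice holding intact particles, check parallel illumination and coma-free alignment, and use a 10 to 20 eV slit if you have a filter.
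- Collect 5,000 to 8,000 movies from one or two grids, aiming for around a million good particles. As compressed TIFF or EER, that should take under 10 TB.

Process as you collect, then run polishing and CTF refinement, including beam tilt and magnification anisotropy. If the enzyme is an oligomer, apply its symmetry, and try symmetry expansion with focused classification if the analogue looks weak.

Decide at about week six, using a plot of 1/resolution² against log particle number. If another few sessions would get you there, stay at home. If you're levelling off around 3.5 Å, take two reserved grids to the Krios, which still leaves over two months to finish. Sharp protein with a faint ligand suggests low occupancy, which calls for new grids with saturating analogue.

Judge success by the binding site itself. Refine both orientations against one half map and compare them against the other, since an asymmetric ligand may be unambiguous at 3.3 Å.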